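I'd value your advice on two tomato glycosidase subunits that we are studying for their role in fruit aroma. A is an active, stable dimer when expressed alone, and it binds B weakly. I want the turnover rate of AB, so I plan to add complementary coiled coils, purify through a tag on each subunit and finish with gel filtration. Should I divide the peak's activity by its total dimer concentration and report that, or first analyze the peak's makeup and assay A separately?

Take the second route. A weak pair with one partner that forms a stable homodimer can remain mixed after everything you propose. This is known for EGF-bound, kinase-deleted EGFR/HER2, where homodimers can be around half the dimer particles in cryo-EM. For your enzymes it is a risk to check, and that proportion should not be carried over. Since AA is active, any that is present would have its product credited to AB.

1. Pool the fractions you intend to assay, and use that same pool for all the checks.

2. Apply one aliquot to an excess of resin that captures only B, and another to blank resin. Blot the unbound material for A and B.

3. If both subunits pass through the blank and both disappear on the B resin, there is little separate AA, and your simple calculation will do. If B remains, repeat with more resin.

4. If B is gone but substantial A remains, run that material on gel filtration to distinguish AA from free A. Either can also come from AB separating during capture, so take your numbers from the undepleted pool.

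5. Measure that pool's molar ratio of A to B, R, by quantitative mass spectrometry. If it contains only AA and AB, the fraction of AB is f = 2/(R + 1). If it also contains free subunits, remove them and measure again.

6. Assay pure AA beside the pool, matching substrate concentration, buffer and temperature. Express both rates per dimer.

7. For independently acting species, calculate k_AB = [k_obs − (1 − f) × k_AA]/f.

To see what is at stake, imagine R is 3, the pool turns over at 6 per second and AA at 10. Then f is 0.5 and AB turns over at only 2 per second, a third of the uncorrected figure.

Record the raw number as the activity of the preparation, and publish an AB rate once you have excluded or subtracted AA.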